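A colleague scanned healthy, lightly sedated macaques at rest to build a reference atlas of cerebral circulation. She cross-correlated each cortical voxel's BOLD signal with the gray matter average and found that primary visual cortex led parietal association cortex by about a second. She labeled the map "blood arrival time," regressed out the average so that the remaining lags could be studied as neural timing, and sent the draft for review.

Cortical regions differ in how quickly their vessels respond, so even a simultaneous trigger produces staggered BOLD signals. Her one-second gap most likely reflects local response timing more than blood travel. Regression cannot be expected to remove it, because individual network signals carry similar delays. She should stimulate visual cortex all at once, map lags against the activated region's mean, and correlate that map with her resting one. Agreement would show that the pattern needs no traveling trigger. The evidence comes from humans and is mixed across labs, so she should check before relabeling the atlas.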